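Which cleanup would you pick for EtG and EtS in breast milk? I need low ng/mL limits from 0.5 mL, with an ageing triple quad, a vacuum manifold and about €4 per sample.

I'd use acetonitrile precipitation followed by aminopropyl SPE, which retains both analytes and lets you concentrate the extract. A 200 mg/3 mL cartridge should fit your budget.

Add EtG-d5 and EtS-d5 to 0.5 mL of milk, then 2 mL of cold acetonitrile. Centrifuge, shake the supernatant with 2 mL of hexane and discard the upper, fatty layer. Add another 2 mL of acetonitrile to strengthen retention, and spin again.

Condition with 2 mL each of methanol, water and acetonitrile, load at about 1 mL/min and wash with 2 mL of methanol to reduce lactose. Elute with two 1 mL portions of 2% ammonia solution in 50% methanol. Dry at 40 °C, reconstitute in 100 µL of 0.1% aqueous formic acid and inject 10 µL onto a C18 that tolerates fully aqueous conditions.

On the first run, spike milk before and after extraction and compare with neat standards to separate losses from suppression. Keep the flow-through and wash, since EtG breaks through first. If it does, move to 500 mg.

If suppression still limits you, polymeric strong anion exchange allows a thorough water wash to remove lactose, although EtS needs a stronger eluent, such as dilute HCl in acetonitrile. Phospholipid removal cartridges are quicker, but leave lactose and salts, so they only suit an instrument with sensitivity to spare.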